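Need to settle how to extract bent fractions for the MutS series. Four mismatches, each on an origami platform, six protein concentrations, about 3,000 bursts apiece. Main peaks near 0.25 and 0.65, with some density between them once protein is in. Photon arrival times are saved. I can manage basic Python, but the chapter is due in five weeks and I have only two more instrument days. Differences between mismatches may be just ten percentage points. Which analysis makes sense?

Start with fixed FRET windows, which are quick and avoid unstable, unconstrained three-Gaussian fits.

- Filter all samples identically, then count bursts as unbent (below 0.35), intermediate or bent (above 0.55). Check that the mismatch ranking survives shifting the boundaries by 0.05 and counting intermediates either way.
- Run burst variance analysis on one half-saturated sample per mismatch, adapting the FRETBursts example notebook. If the middle is dynamic, estimate occupancy from mean E scaled between the two peaks. Save H2MM for when you need rates.
- Spend most of both instrument days on independent repeats of the most informative concentrations, with all four mismatches each day. Counting error is only about one percentage point, so daily variation will decide whether ten points is convincing.
- Include a matching free duplex with MutS, since protein plus origami can produce intermediate background. If the middle is absent there and constant across your MutS origami samples, fit it as a fixed-area Gaussian and use bent/(bent + unbent).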